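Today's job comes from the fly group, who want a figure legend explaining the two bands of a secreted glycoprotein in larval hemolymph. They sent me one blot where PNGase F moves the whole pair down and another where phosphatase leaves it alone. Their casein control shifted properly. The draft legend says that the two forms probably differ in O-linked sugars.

I should ask for a sequential digest before approving that legend: denature the hemolymph, quench the SDS, remove N-glycans with PNGase F, then add phosphatase. It belongs beside identically handled mock and single digests. Two bands can withstand either enzyme and still become one with both, and casein can't tell me whether glycans or folding hide the effect on this protein. If adding phosphatase closes the gap left by PNGase F without losing signal, I'll write "probably phosphorylation." For now, the legend can say only that the glycosylated protein's mobility was unchanged by phosphatase.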